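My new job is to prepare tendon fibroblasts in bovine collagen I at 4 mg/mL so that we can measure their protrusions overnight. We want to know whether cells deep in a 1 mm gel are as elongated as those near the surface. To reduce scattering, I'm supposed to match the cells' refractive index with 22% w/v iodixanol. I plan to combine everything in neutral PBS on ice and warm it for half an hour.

I must let the collagen set before it meets any iodixanol. Even 3% keeps this collagen, without cells, liquid through half an hour at 37°C, so I should expect my 22% mixture to fail. I can't count on extra warming to rescue it.

I'll neutralize on ice at 1x salt, add the fibroblasts in plain medium, cast, and incubate at 37°C for 30–60 minutes until solid. My best bet is then to overlay isotonic medium containing 22% iodixanol, tuned by refractometer to 1.37–1.375. I'll change it two or three times, allow about an hour for equilibration, and keep iodixanol in the imaging bath.

Covalent crosslinking would work if I needed iodixanol present from the start, but my question concerns native fibrils. Since soaking might disturb those fibrils, I need two spare gels, one soaked and one untreated, to tilt over the full overnight period. I'll prepare the real samples once the soaked spare holds equally well and its cells are alive and spreading.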